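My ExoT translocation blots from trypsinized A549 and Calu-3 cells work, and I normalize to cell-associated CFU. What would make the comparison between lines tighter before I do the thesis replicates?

The biggest gain will come from running both lines side by side, with the same inoculum and on the same gel, and treating each day as one paired replicate. I'd settle these details and then freeze the protocol.

- Match the state of the cells. Calu-3 grow slowly and form tight junctions, and polarization affects susceptibility to Pseudomonas injection. Seed them earlier, fix the confluence and days since plating, and count a spare well of each line to set the MOI.

- Check what your lysis releases. Trypsin leaves ExoT inside bacteria intact, so use about 0.1% Triton X-100 or digitonin on ice, spin out the bacteria, and probe the supernatant for a bacterial cytoplasmic protein such as RpoA.

- Compare uptake. Lines can differ in how much Pseudomonas they internalize, and trypsin also spares ExoT secreted from within. Cell-associated CFU pool internal and external bacteria, so can't correct for this. On matched slides, stain bacteria in one color before permeabilizing and another after, and count both populations in about 150 cells per line. If uptake is negligible or similar, injection is a reasonable reading. If ExoT follows internal counts, report it as cell-associated.

- Include a translocation-defective control, such as a popB mutant, at least once in each line. It still makes and secretes ExoT, so it shows your background, though its uptake may differ.

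- Stay in the linear range. Run a twofold dilution series of your strongest sample, then put an aliquot of one pooled lysate on every gel.

- Normalize to total protein staining, since actin and GAPDH can differ between lines. Take CFU from parallel wells washed identically, and express both signal and CFU per well before dividing.

- Choose a time point before much rounding or detachment, because washing removes the most heavily injected cells first.

I'd plan four independent days and analyze the log-transformed values with a paired test. Show ExoT and CFU separately as well as the ratio, since plate counts are often the noisier measurement. If you only have time for one pilot, combine the mutant control and the dilution series on one blot, with the uptake slides alongside.

Calu-3 usually take much longer to detach, so give both lines the same trypsin exposure, long enough for Calu-3, and stop it the same way.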